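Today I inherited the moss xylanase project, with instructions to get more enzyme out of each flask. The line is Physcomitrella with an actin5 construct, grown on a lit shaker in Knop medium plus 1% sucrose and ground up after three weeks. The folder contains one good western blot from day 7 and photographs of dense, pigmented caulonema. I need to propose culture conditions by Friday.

The only blot is two weeks younger than the harvest, and there is sucrose in the medium. With this promoter in lit moss, a sucrose culture can look normal at one week and hold almost no product by the third. I therefore have no evidence that we are harvesting much enzyme.

The photographs don't reassure me. Auxin brings on caulonema and can boost production, but sugar brings them on while production collapses. Swapping to glucose would risk the same loss, probably without extra tissue.

I'll propose sugar-free Knop with microelements and 1 g/L MES at pH 5.5, inoculated at about 100 mg dry weight per litre. Three flasks will stay untreated and three will get 10 µM 1-naphthaleneacetic acid early. Another three will keep the old recipe, since the sugar effect is unexplained and its generality is uncertain.

I'll follow biomass, nitrate and tissue xylanase twice weekly through day 21. Enzyme per gram times harvested fresh weight will decide both the medium and the harvest day, because auxin may cost me some biomass.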